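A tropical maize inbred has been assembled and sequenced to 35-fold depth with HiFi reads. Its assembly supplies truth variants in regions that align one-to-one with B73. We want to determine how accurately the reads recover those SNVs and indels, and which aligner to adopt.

Suppose the inbred carries repeat copies A and B, while B73 carries only A. Reads from B then match A uniquely, producing confident false variants inside scored regions. This can outweigh polyploidy's cost.

It follows that removing those reads should restore precision. Therefore, simulate 10-fold and 30-fold assembly reads, retain those originating over half within one-to-one regions, and compare filtered with unfiltered calls.

Better repeat matching cannot supply B. Indeed, expect Winnowmap2 to trail minimap2 in F1, although they tie in humans. That ranking is thinly supported, so measure both.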